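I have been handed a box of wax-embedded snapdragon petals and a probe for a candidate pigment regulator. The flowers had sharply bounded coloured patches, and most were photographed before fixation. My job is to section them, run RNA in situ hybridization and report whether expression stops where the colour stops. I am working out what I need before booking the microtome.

Ordinarily I would match the stained sections to the flower photographs, but fitting a thin, shrunken slice to a curved surface leaves the boundary uncertain. A better reference may be in the blocks. Although soluble, snapdragon anthocyanins and aurones can survive embedding, only disappearing during dewaxing and later processing.

So I must photograph the sections while they are still in wax. I will cut across the patches, mount and dry the sections, and image each one unstained in brightfield, fixing exposure and white balance and noting position and orientation. Nothing gets dewaxed until I have checked the pictures, since I cannot retake them. Even the unphotographed flowers may be usable.

After hybridization, I will image the same fields, align them by veins and mark the two boundaries independently in several flowers. Spare landmarks will give me the alignment error, below which offsets are unresolved. A sense probe will check for leftover pigment.

Retention has only been described qualitatively, so I will compare with fresh tissue before claiming precision of a few cells.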